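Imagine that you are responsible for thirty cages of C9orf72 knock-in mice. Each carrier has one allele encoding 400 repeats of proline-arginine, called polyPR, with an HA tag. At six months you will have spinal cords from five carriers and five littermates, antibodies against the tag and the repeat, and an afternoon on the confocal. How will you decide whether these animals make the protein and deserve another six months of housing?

Before you fix those cords, freeze a piece of each. A line of this design can look blank with both antibodies while expressing polyPR and going on to lose motor neurons.

Homogenize the frozen pieces in RIPA with 2% SDS and inhibitors, sonicate, and spin at room temperature for 20 minutes at 13,000g. Put the supernatant through a Meso Scale Discovery sandwich immunoassay, with anti-PR PR32B3 as both capture and detection antibody at 2 µg/ml. Wild-type lysate gives your background, and lysate from glycine-arginine repeat mice tests specificity.

Is this certain to work? No. It detects polyPR at three months, while the staining failure is known at six months in one line. That makes it a workable assay without proving it better at the same age. Compare the two on your own cords, with positive staining controls alongside.

Should both come back negative, check the transcript, the repeat's integrity and assay sensitivity. Should the lysate alone be positive, write "expressed, localization unknown" and keep your thirty cages.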